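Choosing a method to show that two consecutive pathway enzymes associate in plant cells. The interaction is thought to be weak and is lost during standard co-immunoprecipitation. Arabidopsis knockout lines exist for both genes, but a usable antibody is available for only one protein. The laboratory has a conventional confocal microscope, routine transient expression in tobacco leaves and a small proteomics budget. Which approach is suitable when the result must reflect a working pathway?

I would use TurboID proximity labelling in complemented Arabidopsis knockouts, because it captures weak associations and lets you verify pathway function.

Test both fusion orientations in tobacco, then express the enzyme lacking an antibody as the TurboID fusion under its native promoter. Confirm rescue of metabolite levels. Start with 50 µM biotin for one to three hours, desalt extracts to remove free biotin, capture on streptavidin and blot for the untagged partner with your antibody. Include a similarly expressed TurboID control in the same compartment. Mass spectrometry is then optional.

Labelling shows proximity, so support it with acceptor photobleaching FRET on your confocal. Individually harmless tags occasionally disable an enzyme assembly when combined, so check that both fusions together rescue the double knockout without added pathway product. If not, move a tag and retest. Crosslinking before co-immunoprecipitation is a cheap fallback. Avoid relying on BiFC, which irreversibly traps even chance encounters. Claiming substrate channelling would additionally require isotope dilution experiments.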